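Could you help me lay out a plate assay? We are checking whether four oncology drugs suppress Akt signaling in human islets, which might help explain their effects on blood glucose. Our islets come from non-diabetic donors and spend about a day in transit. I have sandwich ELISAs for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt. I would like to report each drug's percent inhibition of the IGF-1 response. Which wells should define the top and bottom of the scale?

Most people would use IGF-1 for the top and vehicle for the bottom. With your tissue, those wells may read almost the same, leaving you dividing by noise. Transported human islets often have persistently active mTOR/S6K1, which inhibits IRS proteins and disconnects the receptor from Akt. A healthy donor does not rule this out, and extra ligand may not overcome a block below the receptor. Restore the response before trying to inhibit it.

1. Rest the islets overnight at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose.
2. Pick 150 per condition into 1 mL of the same medium, keeping the serum.
3. Prepare vehicle, IGF-1 at 100 ng/mL, MSDC-0160, and the two together. MSDC-0160 is an insulin sensitizer that lowers mTOR activity. Try it at 10, 20 and 50 µM, match the solvent throughout, and avoid lithium, which can block the rescue.
4. Incubate for 90 minutes at 37°C, wash cold, and sonicate in ELISA-compatible lysis buffer with phosphatase and protease inhibitors.
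5. Divide each phospho-Akt reading by total Akt, then by that donor's vehicle ratio. Your top control is the lowest-dose combination that clearly beats vehicle and IGF-1 alone at both sites.
6. Confirm that phospho-S6 Ser235/236 drops relative to total S6, and reconsider the dose if it does not. LY294002 pretreatment should eliminate the Akt increase.
7. Add each drug to the combination. Using normalized ratios, calculate percent inhibition as 100 × (combination − combination with drug)/(combination − vehicle). Report this as inhibition of the restored response.

Support for this approach is thin, and findings vary between labs. Before committing your drugs, measure the assay window in your own donors, alongside a short IGF-1 pulse after serum starvation. If IGF-1 reliably gives a good window by itself, use that as your top control.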